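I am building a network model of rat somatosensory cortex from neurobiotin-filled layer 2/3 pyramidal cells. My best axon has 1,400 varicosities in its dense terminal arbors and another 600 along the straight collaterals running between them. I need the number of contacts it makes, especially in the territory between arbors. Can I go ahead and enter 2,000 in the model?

Convert the two counts separately first. On similar cat axons, almost all arbor varicosities make synapses, whereas roughly half of those between arbors house mitochondria and lack vesicles. Borrowing the cat factors gives 1,400 × 1 + 600 × 0.55, or about 1,730 contacts. The intervening territory changes most, dropping from 600 to 330, so also run the model with 0.4 and 0.7 there. These factors are weakly established and need recalibrating for rats. Sample varicosities from both locations by serial electron microscopy, and substitute the fractions showing vesicles and postsynaptic densities.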